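Anyone trained on mouse retina would assume that a square is a harmless shape to cut for recording. In chick retina, corners tend to launch a wave of depolarisation, probably through slight injury, that can suppress light responses across the piece. Good tissue then seems unresponsive.

Muscle researchers might equally trust the instruction to transfect C2C12 precursor cells in suspension with the polymer GenJet. Many cells stay rounded and few fuse into fibres, possibly because detachment and concentrated polymer stress them.

In both cases, an ordinary preparatory step leaves living material looking less capable than it is. We ask users to consider this when booking experiments such as the following.

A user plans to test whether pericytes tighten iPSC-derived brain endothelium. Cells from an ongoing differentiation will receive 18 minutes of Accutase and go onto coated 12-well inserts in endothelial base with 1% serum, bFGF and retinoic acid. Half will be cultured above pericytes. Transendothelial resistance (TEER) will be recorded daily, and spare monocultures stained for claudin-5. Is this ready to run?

Accutase detachment corresponds to the cut or the suspension step, and sealing a monolayer to signalling or fusing. We would therefore expect the monoculture to understate what these cells can do. What the other cases cannot tell you is that pericytes make good this loss, so the user could report a doubling where a sound control would show little gain. Junction staining can look normal throughout.

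The plan needs amending. Corners can be rounded and muscle cells left attached, but these cells must be lifted to reach the filter, so they need protection. Include the ROCK inhibitor Y-27632 at 10 µM when seeding, for fresh cells as well as thawed ones, because omitting it can halve monoculture TEER. Seed all groups from one pool. At 24 hours, replace the medium on both sides with inhibitor-free endothelial medium, and then move the coculture inserts over pericytes.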